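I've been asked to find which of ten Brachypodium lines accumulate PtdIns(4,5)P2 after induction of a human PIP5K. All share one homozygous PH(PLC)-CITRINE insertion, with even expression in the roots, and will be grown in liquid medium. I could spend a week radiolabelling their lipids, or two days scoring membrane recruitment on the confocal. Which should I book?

Unequal sensor expression would be the obvious objection to imaging, but the shared, evenly expressed insertion answers it. What bothers me is relying on a reporter that must accomplish something after the event I care about. If it can't, a positive reads as empty. Reporter cells can miss α-synuclein aggregation seeds that way, possibly because clumps must outgrow cell division.

My reporter must settle on the membrane, so I might reject strong producers. In Arabidopsis roots it can stay cytosolic through a massive rise caused by this kinase, and no one has established why. I can't assume that a grass is safer.

I'll book the week. All ten lines and the parent will be ³²P-labelled, induced and mock, in triplicate. I'll select on reproducible increases in PtdInsP2 and PtdInsP2/PtdInsP beyond the parent's, and seek confirmation in a PtdIns4P sensor's withdrawal from the plasma membrane.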